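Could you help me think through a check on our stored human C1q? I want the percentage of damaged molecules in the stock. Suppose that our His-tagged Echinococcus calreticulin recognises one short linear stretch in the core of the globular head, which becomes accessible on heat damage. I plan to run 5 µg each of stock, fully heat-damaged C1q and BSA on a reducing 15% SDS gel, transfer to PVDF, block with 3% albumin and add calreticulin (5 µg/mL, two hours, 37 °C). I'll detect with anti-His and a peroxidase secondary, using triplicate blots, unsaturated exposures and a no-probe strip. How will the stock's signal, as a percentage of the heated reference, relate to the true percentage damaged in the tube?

The proposed ratio measures damage only if the site stays hidden in intact molecules until the probe arrives. In the tube, the stock and heated reference differ in exactly this way. During sample preparation, however, SDS and reductant, usually with heating, separate the A, B and C chains and unfold the globular heads. A short linear stretch survives this treatment and becomes exposed whether or not the molecule was previously damaged. Running both samples identically does not cancel the effect, because it brings the intact molecules into the same state as the reference.

Refolding on the membrane could in principle hide the site again. To rescue the measurement, it would have to occur almost completely, and only in chains from previously intact molecules. That is implausible: the native head is assembled from three different chains, now dissociated and immobilised, and those chains retain essentially no record of their earlier folding. Equal loads therefore present about equal numbers of sites. The BSA lane and no-probe strip can both look clean without revealing this problem.

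A smaller concern is that heated C1q may aggregate and be lost on tube walls or remain in the well. Reducing SDS buffer should dissolve most of it, but any loss would weaken the reference and could push the ratio above 100%.

The stock should therefore read roughly 100% of the heated reference, almost regardless of the true percentage damaged. Even a fully intact stock would appear fully damaged. Measuring the fraction requires binding under native conditions, for example by incubating with calreticulin in solution and then capturing the complexes, since direct adsorption to a surface can also unfold C1q. That assay should be calibrated with known mixtures of fresh, functionally verified C1q and heat-damaged C1q, confirming that the intact material gives little signal.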